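A bulky chemical tag cannot reach a cysteine buried in the ribosome's exit tunnel, so weak tagging is read as a compact protein chain. Yet even outside the tunnel, each chain has its own maximum tagging, possibly because nearby structure shields the site. An extended chain with a low maximum can therefore pass for compact. Any score with a second input can mislead this way.

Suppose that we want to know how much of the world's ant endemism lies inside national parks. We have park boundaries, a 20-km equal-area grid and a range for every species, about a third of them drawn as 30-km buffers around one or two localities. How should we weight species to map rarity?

Mapped range size also has a second input, the amount of evidence, and cases that differ in such an input seem to differ in the property of interest. As a low maximum mimics compaction, scarce records mimic a narrow range. Weighted by inverse area, 1/A, one buffer counts 35 times as much as a 100,000-km² range. Collecting sites become hotspots, and parks get credit for hosting collectors.

A chain's maximum can be measured, but these ants' true ranges are unknown. We therefore damp the weights, on a scale far larger than the buffers.

1. Keep every species, and start with the weight 1/(A + c), where c is 60,000 km², about twenty buffer areas. This value rests on judging maps by eye.
2. Sum the weights per cell, and call the top 10% of land centers.
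3. Repeat with c at 0, 5,000, 15,000, 30,000 and 120,000 km².
4. Calculate park coverage using the smallest c at which isolated specks largely fade while small, well-documented centers remain.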